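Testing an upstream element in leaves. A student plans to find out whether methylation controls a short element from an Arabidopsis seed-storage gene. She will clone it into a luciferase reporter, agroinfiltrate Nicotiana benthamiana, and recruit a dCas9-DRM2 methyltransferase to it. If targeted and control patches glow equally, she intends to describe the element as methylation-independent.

Equal brightness would not support that description. In these leaves, a reporter that gains no noticeable signal from a targeted methyltransferase can dim markedly under targeted demethylation. The dimming requires TET1 catalysis and does not come from dCas9 binding alone. The leaf may already methylate the reporter enough to saturate its activity, or methylation may be partial and the methyltransferase too weak to raise it. This behavior is established for one methylation-activated Arabidopsis element, so the starting state of a new element should be treated as unknown.

A sound design pushes methylation in both directions. Place the element upstream of a 35S minimal promoter and luciferase, and include a guide and UBQ1-driven dCas9-TET1cd in the same construct. Make three versions, with the guide at the center or at either end, since guide choice can determine whether anything is seen. Prepare controls with dead TET1cd, a scrambled guide, dCas9 alone, and the methylation-independent LAP1 element.

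The student should infiltrate these alongside her DRM2 constructs, spray with luciferin, image, and judge each guide against its dead-enzyme partner.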